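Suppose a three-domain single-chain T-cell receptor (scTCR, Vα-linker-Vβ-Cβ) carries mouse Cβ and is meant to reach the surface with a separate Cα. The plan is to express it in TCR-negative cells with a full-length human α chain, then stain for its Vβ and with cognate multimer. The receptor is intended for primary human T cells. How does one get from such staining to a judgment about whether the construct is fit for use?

Start from what produces each signal.

Vβ staining counts scTCR that has reached the surface. In TCR-negative cells, a lone α chain can bring it there without the intended Cα. Staining therefore shows that the two can pair.

How often they pair depends on what else is present. Full-length human β can outcompete the scTCR for human α, cutting staining about fivefold. Primary T cells have their own β, which probably acts similarly. It follows that the two-chain test can condemn a usable construct, and that β belongs in the experiment.

Multimer staining has two possible sources. The scTCR may borrow the α chain's Cα and bind through its own Vα, or the incoming Vα may replace its own. Disable its own Vα, and restored binding must indicate replacement.

These points give the procedure.

1. Silence the scTCR with a CDR3α point mutation. Verify that with Cα it reaches the surface but binds no multimer.
2. Express it alone, with Cα, with its parental α, and with parental α plus a human β from another Vβ family, so that the Vβ stain stays specific.
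3. Include unsilenced scTCR plus Cα, with and without an unrelated α, to measure how much intended binding survives.
4. Stain for Vβ and multimer. If parental α gives no rescue, try other α chains by Vβ staining, because they vary widely.
5. Express silenced scTCR plus parental α in primary T cells, substituting Cα for background. Measure multimer binding and responses to pulsed peptide and processed antigen.

The last step is needed because hybrids that vanish under competition can still function in primary cells overexpressing parental α. None of these steps detects new specificities.

Keep a construct whose restored binding disappears with β, and advance it only after primary-cell testing. If mispairing persists, add a Vα-linker disulfide and retest before dropping it.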